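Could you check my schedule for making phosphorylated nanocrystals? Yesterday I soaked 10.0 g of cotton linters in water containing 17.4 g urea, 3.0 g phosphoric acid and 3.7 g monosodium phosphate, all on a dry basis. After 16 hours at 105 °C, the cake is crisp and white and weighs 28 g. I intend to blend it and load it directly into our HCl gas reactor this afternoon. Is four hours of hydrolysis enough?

Your cake is about 11 g too heavy. You began with 34.1 g of solids, so losing the urea should leave 16.7 g plus a little retained ammonia. Unwashed cellulose at this stage blackens almost instantly in HCl gas, even at room temperature, and washing will not restore it. Urea or its breakdown products appear responsible, although the mechanism and tolerable amount are unknown.

Return the cake to a ventilated oven at 105 °C, allowing about 72 hours altogether. Weigh it periodically and plot its mass divided by 34.1 g. Expect a straight decline until around 36 hours, then further loss from labile products until around 55 hours. Stop when the curve nearly levels off close to one half. A slightly brown surface is acceptable, but indefinite heating acidifies and darkens the material.

Then blend it, let it absorb about 6% moisture from the air, and expose a pinch to HCl. If that blackens, cure the rest longer. Otherwise, four hours at about 1.1 bar is appropriate.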